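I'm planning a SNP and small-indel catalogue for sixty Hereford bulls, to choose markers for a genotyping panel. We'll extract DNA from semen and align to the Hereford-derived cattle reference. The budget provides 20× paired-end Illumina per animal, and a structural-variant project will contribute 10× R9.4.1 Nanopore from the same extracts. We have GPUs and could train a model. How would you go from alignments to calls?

Reference bias often worries cattle geneticists, but your animals match the reference breed. The harder issue is having two sets of measurements, one adequate and the other light and error-prone. It feels wasteful to leave either out, yet combining them helps only if the gaps filled outnumber the good answers spoiled. Once the better set has few gaps, that balance can turn negative.

Your Illumina reads should resolve most sites. With only about five Nanopore reads per chromosome copy, miscounted homopolymers can look like credible alleles. You could spend panel positions on variants that don't exist and overlook useful ones.

I would start with Clair3 on Illumina alone. In human data, adding 10× R9.4.1 can nearly double the error of 20× Illumina and triple that of 30×, with indels faring worst. Training on the same coverage mix is no guarantee against it. Not every lab finds this, and in cattle it remains something to test.

Take an animal with a trusted variant set, keep it out of training, and downsample to your depths. Call each platform separately and both jointly. For SNPs and for indels, divide the joint error, 1 − F1, by that of the better single platform, and combine only where the ratio falls below one. For any bull whose Illumina yield drops under about 15×, repeat the test at that depth, where joint calling is likely to help.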